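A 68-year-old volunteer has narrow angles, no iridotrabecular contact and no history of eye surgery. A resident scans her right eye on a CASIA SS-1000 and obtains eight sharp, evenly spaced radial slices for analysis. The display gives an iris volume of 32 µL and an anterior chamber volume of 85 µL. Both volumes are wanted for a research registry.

Extend the iris root to the ciliary body junction on every slice before entering either value.

**1. Why start there when the images are sharp?**

Pigment weakens the signal from the root, so the software usually ends the iris early. Being peripheral, that missing area sweeps out a large ring of tissue. Rescanning would repeat the mistake.

**2. How is the measurement completed?**

The resident takes the outline to the pupil margin and the outer border of the posterior pigment epithelium, moves the recess to the true angle apex, and adjusts the lens surface. Another reader verifies this. Each volume is then about (π/8) Σ(A × r) for the 16 half-slices, with A the enclosed area and r the distance from its centroid to the axis.

**3. What answers would be plausible?**

The iris should rise to around 35-36 µL, although individual eyes vary considerably, and the chamber should slip to about 84 µL. If the iris falls, or the chamber moves by more than a few percent, the tracing needs rechecking.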